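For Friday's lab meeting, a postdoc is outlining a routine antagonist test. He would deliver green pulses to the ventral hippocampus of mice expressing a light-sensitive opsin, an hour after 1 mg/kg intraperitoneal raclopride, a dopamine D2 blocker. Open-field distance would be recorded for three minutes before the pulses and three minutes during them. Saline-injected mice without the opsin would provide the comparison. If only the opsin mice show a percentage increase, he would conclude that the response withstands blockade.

Give raclopride to the opsin-free mice as well. With this dose, brain site and pulsed green light, mice increase their locomotion even when they have no opsin. Undrugged opsin-free mice do not, so his comparison could deliver the hoped-for result even if the drug abolished the stimulation effect.

Every mouse should have one raclopride session and one saline session, three days apart, with order counterbalanced. Light power, timing and previous exposure should be alike across groups.

He should also drop the percentages, because a small gain looks enormous in a mouse that barely moves at baseline. The score should be distance per minute during the pulses minus distance per minute beforehand.

Keeping the injections separate, he should subtract the controls' average score from the opsin group's and attach a confidence interval. If the specific and nonspecific contributions add, this isolates the opsin's share. A wide interval straddling zero would settle nothing. The review's recommendation is to run the expanded design and say that the response withstands blockade only if drugged opsin mice reliably gain more than drugged controls.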